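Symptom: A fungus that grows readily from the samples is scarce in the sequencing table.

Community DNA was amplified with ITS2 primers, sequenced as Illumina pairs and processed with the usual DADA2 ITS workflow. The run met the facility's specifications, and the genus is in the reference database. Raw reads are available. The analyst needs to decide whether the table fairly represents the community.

Likely cause: Base quality can crash mid-read in particular taxa. The default truncQ=2 leaves most bad tails attached, so these taxa are discarded during filtering or merging, however abundant they were. Raising maxEE seldom helps, because the tails still prevent merging.

Diagnosis: Calculate merged pairs as a fraction of raw pairs for each library. Look for sudden drops or widening quartiles in individual forward and reverse quality plots. Rare taxa may give no warning.

Remedy: Remove primers and read-through, then process every library with Trimmomatic PE and SLIDINGWINDOW:5:20 before filtering. Pass complete pairs to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Relearn errors, denoise and merge.

Verification: Compare each genus's counts and log2(new share / old share) within samples, recording first detections separately. How many fungi behave this way is unknown, so confirm recovery with a mock containing your isolate.

Side effect: Long amplicons drop out if fewer than 12 overlapping bases remain. Try milder trimming, concatenation or forward reads only.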